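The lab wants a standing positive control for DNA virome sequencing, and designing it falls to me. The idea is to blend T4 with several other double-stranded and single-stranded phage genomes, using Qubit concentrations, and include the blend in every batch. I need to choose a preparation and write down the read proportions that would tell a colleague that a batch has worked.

Before anything else, I'll specify single-stranded ligation and write a T4 excess into the expected result. T4's cytosines are hydroxymethylated and glucosylated, which tempts me to predict dropout. With ligation, however, it collects around two to three and a half times its Qubit-based share, most noticeably at low input. A pass mark copied from the recipe would reject good batches.

The alternatives are worse. Multiple displacement amplification shrinks T4's share a hundredfold or more relative to ligation and inflates minority ssDNA two- to threefold. Nextera underrepresents ssDNA about thirtyfold. I'll name SSLR and stay with it, since SSLR and xGen can give very different profiles of fecal samples.

Next come the stocks. I'll give T4 and lambda identical RNase treatment and cleanup, so that contaminants are less likely to explain any difference. Then I'll take NanoDrop and Qubit readings of each. I expect NanoDrop to put T4 about three times higher than Qubit does. Poor dye binding is a likely, though unproven, reason for the extra reads, and I won't treat the absorbance value as the true mass.

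If T4's NanoDrop-to-Qubit ratio stands well clear of lambda's, I'll divide the former by the latter to get k. Ordinary genomes get a k of 1. With m as the Qubit mass, each predicted share is k × m over the sum of k × m for the whole blend. That is only a starting estimate, so I'll leave room for a twofold miss.

Finally, I'll recalculate the other genomes' shares with T4 reads excluded. They should follow the recipe, apart from a slight shortfall in scarce ssDNA. If T4 looks odd, my instructions will send people to the stock measurements before they remake a library. A batch will pass when the other genomes hold their proportions and T4 falls within its raised range.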